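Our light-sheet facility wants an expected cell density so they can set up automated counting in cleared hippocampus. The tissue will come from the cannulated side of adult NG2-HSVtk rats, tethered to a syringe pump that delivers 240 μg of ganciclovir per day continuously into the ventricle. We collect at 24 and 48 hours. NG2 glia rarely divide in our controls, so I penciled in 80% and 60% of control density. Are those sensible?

Best answer: Both are far too high. Use control density × 0.15 at 24 hours, with wide scatter, and less than control density × 0.01 at 48.

The drug targets dividing cells, but each death prompts nearby NG2 glia to divide and become targets themselves. This seems fast enough to reach nearly all of them in two days, so don't raise the estimate to allow for slow resting division. Set up for almost empty volumes. Findings are mixed across labs, so hand-count NG2/Olig2 double-positive cells in your first samples.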